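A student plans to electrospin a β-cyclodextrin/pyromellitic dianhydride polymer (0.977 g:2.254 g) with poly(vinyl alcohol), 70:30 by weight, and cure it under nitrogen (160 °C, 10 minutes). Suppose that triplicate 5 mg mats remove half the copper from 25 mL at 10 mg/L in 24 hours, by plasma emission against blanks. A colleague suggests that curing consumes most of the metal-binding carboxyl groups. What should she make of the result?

The solution contains 250 µg of copper, so removing half means 125 µg, or about 2 µmol, on 5 mg of mat.

The recipe combines 0.86 mmol of cyclodextrin with 10.3 mmol of dianhydride. If the polymer retains roughly that composition, its 3.5 mg share of each mat contains 11 µmol of pyromellitic units, carrying about 22 µmol of carboxyl groups even if every unit is a diester. At two carboxyls per copper, the uptake requires about 4 µmol.

Curing could in principle exhaust these, since the poly(vinyl alcohol) supplies roughly 34 µmol of hydroxyls. However, more than 80% would have to react before the remainder became insufficient. Ten minutes of solid-state esterification at 160 °C is unlikely to approach that, especially as crosslinking restricts movement. Making the mat insoluble takes only a few links per chain, a small fraction of the available groups.

Precipitation could imitate binding if the pH rose much above 6, but an acidic mat should tend to lower it, and copper blanks at matching pH would reveal such losses.

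She should read the result as real uptake of about 25 mg/g, or 0.39 mmol/g, at a remaining concentration of 5 mg/L. Removal of only half does not imply that sites ran out, since protonation and binding equilibrium also limit uptake. The measurement gives neither the maximum capacity nor the exact fraction esterified, but it offers no support for the colleague's concern, and the cure leaves enough sites for substantial copper binding.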